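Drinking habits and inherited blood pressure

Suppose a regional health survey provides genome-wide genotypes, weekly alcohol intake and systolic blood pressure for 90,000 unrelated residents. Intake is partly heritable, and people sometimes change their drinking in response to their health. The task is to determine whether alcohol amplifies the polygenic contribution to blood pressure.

The customary test multiplies an interaction polygenic score by measured intake, but it can also respond when pressure modifies the genetics of drinking. Intake then includes a genetic value times pressure. The score learns that genetic value, and the product includes its square times pressure, placing the outcome on both sides of the regression. The coefficient itself is biased, which robust standard errors cannot repair.

The remedy is to multiply by genetically predicted intake. Standardize pressure (Y) and intake (E), and reserve a fifth of the residents. In the rest, fit Y ~ aG + E + b(G×E) and E ~ dG for each dosage G, adjusting for covariates. In the reserved group, sum dosages weighted by a, b and d to form standardized scores S_add, S_int and S_E. Test the product in:

Y ~ S_add + E + S_int + S_int×S_E + covariates

Notice that measured intake remains as a main effect. Next, rerun the scans and test with intake as the outcome, and correct for both comparisons.

If both tests have reasonable power, a single signal supports that direction, while two may mean mutual modification. Neither proves causation. The substitution costs power and is unsuitable if S_E barely predicts intake. A signal appearing only with measured intake remains unresolved.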